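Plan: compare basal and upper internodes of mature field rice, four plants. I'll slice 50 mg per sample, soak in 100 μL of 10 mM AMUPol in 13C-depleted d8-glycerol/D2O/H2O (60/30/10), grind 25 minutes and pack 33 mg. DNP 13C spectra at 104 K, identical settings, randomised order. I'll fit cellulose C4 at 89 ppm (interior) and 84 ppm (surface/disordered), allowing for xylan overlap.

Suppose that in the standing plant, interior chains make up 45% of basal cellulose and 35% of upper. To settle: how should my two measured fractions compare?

I start from the fact that the C4 method was developed on fairly pure cellulose, such as cotton and pulp. It assumes that the region contains mostly cellulose, that preparation preserves the fibrils, and that interior and surface chains respond equally. Mature rice is lignified and rich in silica, so I want to check each assumption.

Allowing for xylan still leaves some lignin side-chain signal around 83 to 87 ppm, and basal internodes may have more of it. That would inflate the apparent surface pool. To drag 45% down to 35%, though, the basal sample would need extra signal equal to nearly 30% of its entire cellulose C4 area, even with none in the upper sample. My rough estimate is 5 to 10% in each, partly absorbed by the baseline. That could lower both fractions by a few points and slightly narrow the gap.

Could silica act as an abrasive during 25 minutes of grinding? It could help break up the walls, and its content may differ along the stem. But substantial loss of cellulose order generally takes energetic, usually dry, milling. Assuming a mortar and pestle, with liquid at about twice the tissue mass, I expect the tissue to fragment while the nanometre-scale fibril cores largely survive.

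I also wonder whether denser basal walls admit less radical. That could reduce their overall enhancement, but proton spin diffusion evens out polarization across each fibril, and both kinds of C4 cross-polarize similarly at 104 K. A serious bias would need tissues with both very different enhancements and very different cellulose, and the grinding works against such uneven access.

I therefore expect the basal fraction to measure higher than the upper by roughly ten points, perhaps slightly less, with values near or a few points below 45% and 35%. I would run the plan as written, using the same fitting constraints throughout.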